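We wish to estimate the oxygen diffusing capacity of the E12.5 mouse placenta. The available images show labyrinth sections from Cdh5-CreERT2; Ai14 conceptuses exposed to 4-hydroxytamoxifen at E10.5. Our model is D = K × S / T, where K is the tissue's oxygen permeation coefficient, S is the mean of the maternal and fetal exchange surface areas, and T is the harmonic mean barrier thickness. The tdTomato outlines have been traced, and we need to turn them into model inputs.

Assign each outline to a circulation first, using MCT1 and MCT4, with CD34 on adjacent sections.

The reason is that tdTomato records recombination wherever it happens. This pulse labels sinusoidal giant cells and MCT1-positive syncytiotrophoblast I, skips MCT4-positive syncytiotrophoblast II, and labels most fetal endothelium. Hence:

Red luminal surface = labeled maternal surface + labeled fetal surface.

Calling that sum fetal distorts S, misplaces the endpoints of T, and therefore biases D. Measure CD34-lined and trophoblast-lined surfaces separately, and measure T between them. Trophoblast labeling remains unquantified, so your own stains must settle the split.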